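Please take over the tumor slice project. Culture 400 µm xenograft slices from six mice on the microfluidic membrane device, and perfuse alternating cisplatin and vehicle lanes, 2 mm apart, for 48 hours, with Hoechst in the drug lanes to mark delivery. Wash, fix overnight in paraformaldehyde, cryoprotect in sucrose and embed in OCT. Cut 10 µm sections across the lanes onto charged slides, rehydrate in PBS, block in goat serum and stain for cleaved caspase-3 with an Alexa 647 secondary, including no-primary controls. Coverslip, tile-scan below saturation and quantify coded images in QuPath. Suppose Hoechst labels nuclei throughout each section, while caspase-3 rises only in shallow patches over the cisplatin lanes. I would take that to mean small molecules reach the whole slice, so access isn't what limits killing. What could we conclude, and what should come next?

Shallow apoptosis could mean that cisplatin stays near the perfused surface, or that it travels further and deeper cells fail to respond. Its alignment with the drug lanes argues against cutting damage or general culture stress, which should also affect vehicle lanes. No-primary controls address nonspecific secondary binding, and staining cut sections removes antibody penetration as an explanation. Local drug-induced apoptosis is therefore credible.

The Hoechst pattern is harder to accept. Dye entered only through the drug lanes, so a faithful record should show bands that fade with depth and toward the vehicle lanes. Hoechst is captured by DNA as it advances and usually forms steep gradients in dense living tumor. Forty-eight hours might allow considerable penetration, but labeling everywhere, including over vehicle lanes 2 mm away, is suspicious. Imaging below saturation excludes simple overexposure, and a major leak fits poorly with the localized caspase signal.

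Using Hoechst as a delivery marker relies on it staying where it first bound, which holds reasonably well in intact tissue or promptly frozen sections imaged dry. However, its binding is noncovalent, and paraformaldehyde does not reliably anchor it. These slices undergo long soaks, freezing, sectioning and aqueous staining. Dye released from heavily loaded nuclei can then spread through the liquid over a section and counterstain nuclei it never reached in culture. Even true Hoechst penetration would not establish cisplatin exposure, because their uptake and binding differ.

The supportable conclusion is that cisplatin probably induces apoptosis near its source, while limited access remains an open explanation. The risk that processing spread the Hoechst is high, although unproven. Next, make one addition: stain spare sections for cisplatin-DNA adducts, which are covalent and should stay in place, and compare their depth with caspase-3, using vehicle lanes as background. Adducts confined to the apoptotic patches would favor limited access, whereas comparable adduct levels in deeper, caspase-negative tissue would point to a difference in how those cells respond.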